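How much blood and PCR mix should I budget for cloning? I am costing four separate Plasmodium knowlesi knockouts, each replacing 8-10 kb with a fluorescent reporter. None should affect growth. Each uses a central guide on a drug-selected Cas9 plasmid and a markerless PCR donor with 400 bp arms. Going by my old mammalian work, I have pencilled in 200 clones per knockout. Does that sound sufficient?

You can probably budget for about a dozen clones each, provided you first lengthen the arms to at least 800 bp.

Your mammalian experience overstates the penalty for distance. Plasmodium has no canonical end joining, so cut parasites mostly either copy the donor or die, which probably explains why edits stay common among survivors. With homology 4-5 kb from the cut, 400 bp arms might leave you one edited parasite in seven, with wide variation. At 800 bp, reckon on one in two. New primers are therefore a better first purchase than extra plates or second guides.

For a 95% chance of at least one positive, screen ln(0.05)/ln(1 − p) clones, where p is the edited fraction. That is five at 0.5 and twenty at 0.14. Twelve apiece allows spares, so cost about 48 clones instead of 800, plus the empty wells that limiting dilution entails. Allow three PCRs per clone, covering both junctions and the deleted sequence.

These are lightly tested planning values, so measure p by fluorescence in each recovered culture before plating.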